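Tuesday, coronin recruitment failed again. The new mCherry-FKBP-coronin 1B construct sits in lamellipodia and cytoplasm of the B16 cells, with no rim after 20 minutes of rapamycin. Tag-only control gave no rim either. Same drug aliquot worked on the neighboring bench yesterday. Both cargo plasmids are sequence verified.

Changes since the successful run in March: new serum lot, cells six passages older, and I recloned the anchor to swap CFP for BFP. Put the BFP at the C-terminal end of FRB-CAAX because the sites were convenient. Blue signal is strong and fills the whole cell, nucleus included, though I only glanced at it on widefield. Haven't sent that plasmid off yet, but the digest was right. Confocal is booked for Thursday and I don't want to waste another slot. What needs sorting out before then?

The recloned anchor is almost certainly the problem. CAAX must be at the extreme C terminus to be prenylated, so putting BFP after it leaves FRB soluble. That explains the blue nucleus and why both cargos failed: they probably still bind FRB, but it isn't on the membrane. Serum and passage number don't need chasing.

Before Thursday, do the following:

- Today, find the March CFP anchor, which is the safest way to save the slot and images fine alongside mCherry.
- Transfect it with the tag-only cargo today, at about 2:1 anchor to cargo, and set up the BFP version in parallel.
- On Wednesday, compare them on widefield with the same rapamycin at the March dose. The old anchor should outline the cells and clear cytoplasmic mCherry within a few minutes, while the BFP version stays diffuse.
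- If that works, transfect Thursday's cells with the CFP anchor plus either coronin or the tag-only control.
- Send the BFP plasmid for sequencing and start rebuilding it as BFP-FRB-CAAX, keeping the whole targeting tail with a stop codon directly after it. That is unlikely to be verified by Thursday, so it's for next week.

If the March plasmid has gone missing, ask the neighboring bench for a working membrane anchor. Lyn11-FRB would do, and it tolerates a C-terminal fluorophore because its targeting signal is N-terminal. If the old anchor localizes but doesn't recruit, try a fresh drug dilution and more anchor, and move the booking if the control still fails.

On the confocal, run the tag-only dish first. Coronin may move more slowly because it binds actin, and its lamellipodial signal could pass for a rim, so score cytoplasmic loss in a plane through the cell body. If the control moves but coronin won't, try freeing it from actin with 500 nM latrunculin A alongside rapamycin for 15 to 20 minutes, then wash into medium with rapamycin alone. Dose and timing may need tuning for coronin, and you'll need a matched pulse without rapamycin because the cells will be rebuilding their actin.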